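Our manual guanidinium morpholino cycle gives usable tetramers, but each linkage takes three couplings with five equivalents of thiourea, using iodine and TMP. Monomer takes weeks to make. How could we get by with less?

I'd first replace TMP with N-ethylmorpholine. Despite its bulk, TMP is a secondary amine and competes with the morpholino NH for the carbodiimide, wasting monomer. N-ethylmorpholine is tertiary, so forms no stable adduct, and a large excess improves yield without removing Fmoc. Start around 10 to 20 equivalents per thiourea in dichloromethane, adding monomer last.

Then test whether two couplings of two equivalents suffice, cutting consumption from fifteen equivalents to four. Concentration drives the rate, so just cover the resin, aiming for 0.05 to 0.1 M and scaling fresh iodine with the monomer.

Use dry solvent, activate only at the moment of addition, and neutralise thoroughly after detritylation, since protonated morpholine won't couple. Compare conditions on a few milligrams of resin, especially for nucleobases beyond thymine and adenine, cleaving a sample for HPLC after each round. Your third coupling may add very little.

If conversion plateaus, try lower loading resin for better access, or EDC with a longer coupling. Check the spent solution by LCMS too, as thiourea plus 107 reveals the TMP adduct, and surviving thiourea can be recovered after a prompt thiosulfate wash.

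For short oligomers in quantity, solution coupling at about 1.2 equivalents is most economical, though each step needs purification.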